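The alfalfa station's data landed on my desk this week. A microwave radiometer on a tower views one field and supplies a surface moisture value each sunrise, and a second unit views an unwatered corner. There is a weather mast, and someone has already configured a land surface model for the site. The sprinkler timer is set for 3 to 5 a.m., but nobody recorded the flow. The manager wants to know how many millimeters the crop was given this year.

Each reading reflects what remains near the surface after a two-hour dose, earlier doses, drainage and evaporation. It therefore depends on how the water arrived as well as how much, whether the instrument is on a tower or in orbit.

If I smear the dose over 24 hours, my model may sit drier, probably by evaporating more. That goes beyond sunrise falling just after watering, since even the daily mean can drop. My usual linear reservoir sketch would miss it. As 0.01 cm³/cm³ can translate into at least a fifth of the irrigation, I could report half again too much. So all my candidates get their water from 3 to 5 a.m. If I can't confirm which days the timer fired, I'll repeat the job for the plausible patterns and give the range.

Other labs don't consistently see this effect, so I'll size it here first. I'll run equal water on the timer and continuously, take the difference in mean sunrise moisture, and divide by S = Δmoisture/Δirrigation, found by nudging the total. That approximates the error from smearing.

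Next I'll see whether model and radiometer disagree over the dry corner. I won't rescale the field's values to an unirrigated climatology, as the irrigation would vanish with the adjustment.

I'll start with 20-day windows, well clear of the roughly 10 days below which initial moisture tends to rule. Each gets about 100 candidate amounts, centered on a sensible guess, because excess room on the high side lets noise push the estimate up. A candidate's weight is exp(−Σ(observed − simulated)²/(2σ²)) across the window, σ being the radiometer's moisture error standard deviation. After normalizing, I'll deduct rain from the weighted mean input and resample states to continue.

Before replying to the manager, I'll retrieve a synthetic season under both schedules and tune the window length on it. I'll check the recovered total, since near-perfect weekly correlation would not reveal the inflation.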